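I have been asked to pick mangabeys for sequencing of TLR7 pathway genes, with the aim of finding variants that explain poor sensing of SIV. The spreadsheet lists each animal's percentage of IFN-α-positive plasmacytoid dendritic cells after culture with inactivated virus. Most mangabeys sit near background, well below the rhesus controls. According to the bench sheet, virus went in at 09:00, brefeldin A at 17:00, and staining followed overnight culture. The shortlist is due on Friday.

I can't call these animals poor sensors yet. IFN-α induction is strong by 2 hours and fades sooner in mangabeys, so after eight hours of free secretion, good responders could stain blank. I might be sequencing to explain a defect that doesn't exist.

I'll request new blood, process it immediately, add 10 µg/mL brefeldin A 2 hours after virus, and stain at 18 hours. Since timing's contribution is uncertain, I'll run 4- and 8-hour blocks alongside. Only animals with weak early-block staining and weak early IFN-α mRNA will make my shortlist.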